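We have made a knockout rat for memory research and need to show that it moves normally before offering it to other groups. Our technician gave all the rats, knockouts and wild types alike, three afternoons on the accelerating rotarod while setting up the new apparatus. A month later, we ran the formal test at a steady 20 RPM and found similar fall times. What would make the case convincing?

Most people would turn up the speed, but those setup afternoons may have taught impaired knockouts enough to keep pace even then. Equal practice can help one genotype more. Instead, run the formal test on age-matched littermates that have never touched the rod. If none remain, introduce rapid direction reversals, repeating 20 RPM that week to control for age. Normal performance there would support your claim, whereas a deficit only there suggests compensation. Such masking has only limited support, from mice. Until you check, state that the rats were pretrained and a compensated deficit remains possible.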